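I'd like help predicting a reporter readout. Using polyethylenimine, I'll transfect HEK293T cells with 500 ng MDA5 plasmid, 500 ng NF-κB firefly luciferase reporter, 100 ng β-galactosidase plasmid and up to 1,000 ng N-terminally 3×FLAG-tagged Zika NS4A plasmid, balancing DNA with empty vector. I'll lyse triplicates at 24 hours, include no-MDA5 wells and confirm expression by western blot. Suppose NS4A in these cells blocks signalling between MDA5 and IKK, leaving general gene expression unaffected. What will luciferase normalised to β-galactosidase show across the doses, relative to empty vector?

Overexpressed MDA5 signals without added RNA ligand, acting through endogenous MAVS to activate IKK and release NF-κB. HEK293T cells support this pathway, so 500 ng of MDA5 plasmid should lift the reporter clearly above the no-MDA5 wells by 24 hours. A block between MDA5 and IKK cuts off that induction, and because co-transfected plasmids largely enter the same cells, NS4A will be present where the reporter is being driven.

The tag deserves a thought, since NS4A is a small membrane protein and 3×FLAG adds a highly charged segment to its N-terminus. To change the prediction, it would have to abolish the inhibition or create a separate effect on the reporter. However, the N-terminal region is cytosolic and there is no cleavable signal peptide to disrupt, so membrane insertion should be preserved. You are also supposing that NS4A does block signalling in these cells. The tag matters for extending the finding to native viral NS4A, but gives little reason to expect a different readout here.

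The normaliser could also move. If β-galactosidase is driven by CMV, which contains NF-κB sites, it might fall somewhat as signalling is blocked and shrink the apparent inhibition. It would have to fall proportionally as much as luciferase to hide the effect, which is unlikely for a promoter already so strongly active in these cells. Your raw β-galactosidase values will show any drift.

You should see normalised luciferase fall as the NS4A dose rises, with the highest signal in MDA5 plus empty vector and the lowest at or near 1,000 ng. It will move towards the no-MDA5 baseline, possibly levelling off above it if the block is incomplete, while β-galactosidase and MDA5 protein stay roughly constant. The size of the drop depends on NS4A's potency and cannot be predicted from the plasmid amounts.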